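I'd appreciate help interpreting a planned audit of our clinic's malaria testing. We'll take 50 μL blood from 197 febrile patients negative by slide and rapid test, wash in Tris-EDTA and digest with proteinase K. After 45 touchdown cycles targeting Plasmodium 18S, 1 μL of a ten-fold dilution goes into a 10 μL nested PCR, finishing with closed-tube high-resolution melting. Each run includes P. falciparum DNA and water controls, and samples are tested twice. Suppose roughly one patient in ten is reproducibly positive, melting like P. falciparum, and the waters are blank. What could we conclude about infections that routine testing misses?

The step I look at hardest is opening and diluting the product of 45 cycles, because a trace of it could seed a neighbouring nested reaction and would melt exactly like P. falciparum. Closed-tube melting does not protect that earlier transfer. Still, for random carryover to make one patient in ten positive twice, it would have to hit roughly a third of reactions. I would then see many discordant pairs and positive waters. Provided the waters go through both rounds and the repeats are set up separately, reproducible positives with clean blanks make this an unlikely explanation. Contamination during extraction could repeat, so I would include negative blood from that stage, but nothing here suggests it.

I also wonder what the preparation does besides releasing DNA. Tris-EDTA lyses red cells and removes haemoglobin, but washing may lose some parasites. Leftover EDTA binds magnesium, haem inhibits polymerase, and proteinase K digests it unless heat-inactivated. All of these would cause missed infections, and none would create a P. falciparum signal. Residual salts could shift the melting curve, but the product is diluted about a hundredfold into the second reaction, so that effect should be negligible.

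The yield itself seems reasonable where malaria is transmitted. Routine slides and rapid tests become unreliable below roughly 50 to 100 parasites per microlitre, whereas nested PCR can detect a few or fewer.

I would conclude that about 10% of your test-negative febrile patients, around 20 of 197 with a rough 95% interval of 6 to 15%, carry P. falciparum DNA, most likely from low-density infections that routine testing misses. The very lightest infections may still escape detection. This does not show that malaria caused their fevers, since incidental carriage or recently treated infection can also be positive. To state what fraction of all infections the clinic misses, you would also need the number of routine positives from the same period.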